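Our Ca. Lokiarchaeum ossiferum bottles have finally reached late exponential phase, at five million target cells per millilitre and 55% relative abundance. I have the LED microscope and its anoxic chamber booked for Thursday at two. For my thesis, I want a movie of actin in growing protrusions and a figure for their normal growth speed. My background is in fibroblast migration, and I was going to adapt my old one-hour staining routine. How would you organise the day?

Before Thursday, get the original SPY650-FastAct. If your fibroblast routine uses SiR-actin or FastAct_X, expect it to leave these archaea nearly dark. Advantages in eukaryotes do not predict labelling of Asgard actin.

By half past ten, split one culture and add FastAct to one portion at 1:1,000. Seal both portions anaerobically in bare glass chambers, because poly-L-lysine slows movement. Give the stain at least three hours, as one hour is unvalidated.

At two, record near 22 °C under anoxic gas, using 640 nm light for 50 ms every 10–30 seconds. That provides your actin movie.

Next, film the unstained portion by phase contrast. That provides your thesis speed, because stained protrusions grow only about half as fast. Register the frames on each cell body and read length change over time from kymographs. Do this for both portions and give the stained-to-unstained ratio, since evidence for the exact slowdown is thin.

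Finish by verifying that bacteria and unstained cells are dark, and that 100–250 ng/ml swinholide A partly reduces fluorescence in a spare stained aliquot.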